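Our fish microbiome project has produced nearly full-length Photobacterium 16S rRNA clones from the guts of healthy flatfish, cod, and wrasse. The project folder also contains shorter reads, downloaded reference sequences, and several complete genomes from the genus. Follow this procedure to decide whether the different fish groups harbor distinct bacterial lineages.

1. Align clones and references of at least 1,400 bases with every 16S copy from the genomes. Look for blocks that separate copies within a strain and recur in others. This matters most, because a pooled tree can sort by copy type and invent or conceal host associations. Gut clones alone cannot distinguish copies from coexisting strains. If each genome's copies cluster together, skip the filtering.

2. Type every sequence at those blocks, including downloads, since they also represent individual copies. Put ambiguous sequences aside. No established identity cutoff can replace this inspection.

3. Retain the type best represented among references. Tally losses for each fish group, because filtering may deplete one host. Give any other abundant type its own analysis.

4. Realign with related outgroups to allow rooting. MAFFT Q-INS-i is suitable because it considers RNA structure.

5. Infer maximum-likelihood and Bayesian trees under GTR with gamma-distributed rates, plus a parsimony tree. Run 1,000 bootstraps for likelihood and parsimony, and confirm Bayesian convergence. A single tree can overstate resolution.

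6. Measure disagreement between fully resolved trees with n tips by dividing their unshared splits by 2(n − 3). This relative Robinson–Foulds distance can remain near two-thirds after filtering in Endozoicomonas, but you must calculate it for this genus.

7. Interpret only clades in the strict consensus, since the others depend on method. Favor those spanning several fish, sites, and studies.

8. Add short reads last, after removing other types, using a naive Bayesian classifier trained on your clades at 80% confidence. Flag reads missing the diagnostic blocks. Unassigned reads may just be uninformative.

9. Mark host and type on an unfiltered tree. Branches separating one strain's copies cannot represent different symbionts.

Limit conclusions to broad fish groups. The methods may share biases, and separating symbionts of closely related hosts may require genomes.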